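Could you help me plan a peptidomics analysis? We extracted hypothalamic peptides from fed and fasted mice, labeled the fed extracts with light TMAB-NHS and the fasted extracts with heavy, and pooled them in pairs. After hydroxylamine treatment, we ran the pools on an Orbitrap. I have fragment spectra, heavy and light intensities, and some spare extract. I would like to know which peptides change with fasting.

Remove every peptide containing Tyr, His or Cys from your quantification, even when the form you detected is unmodified. Impurities in TMAB-NHS can iodinate Tyr and His and cyanylate Cys, draining the very peak you measure. Your two reagents were prepared separately, so they may drain it unequally. Extra loss with the heavy tag would look like a decrease on fasting, and extra loss with the light tag would look like an increase. Hydroxylamine does not undo iodination, and normalization cannot repair losses confined to certain residues.

Next, repeat your search allowing +125.897 and +251.793 Da on Tyr and His, and +24.995 Da on Cys. Finding nothing does not clear a peptide, since side products can go undetected.

Calculate fasted/fed ratios for what remains, and reverse the tags on some spare extract. A biological change will follow the feeding state.

List the excluded peptides as unassessed, and measure important ones without labels. Not every batch is necessarily affected, so you can restore them if identical aliquots carrying each tag give equal signals and negligible side products.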